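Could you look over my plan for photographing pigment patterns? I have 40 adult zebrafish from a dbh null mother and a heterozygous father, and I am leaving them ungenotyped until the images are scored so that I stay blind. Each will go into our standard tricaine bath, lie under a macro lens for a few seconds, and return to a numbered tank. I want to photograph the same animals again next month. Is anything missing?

Change the bath to 0.08 mg/ml for every fish, beginning with the first. About half of this cross will be dbh−/−, and such adults often die after the standard 0.16 mg/ml, whereas they survive the half dose. Waiting for trouble would cost you mutants needed for the second photograph.

Dilute 5 ml of buffered 4 mg/ml stock to 250 ml with system water. Accept slower induction without adding more, take the picture promptly, and watch each animal recover in fresh water. This dose comes from one laboratory's practice, so recheck everyone tomorrow and genotype any that die.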